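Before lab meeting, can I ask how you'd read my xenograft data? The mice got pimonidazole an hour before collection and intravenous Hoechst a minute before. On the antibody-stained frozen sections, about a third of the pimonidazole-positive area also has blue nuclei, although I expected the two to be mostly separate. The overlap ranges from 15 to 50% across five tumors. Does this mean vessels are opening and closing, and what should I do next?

Possibly, but that overlap alone doesn't show vessels opening and closing. Pimonidazole records hypoxia over much of the hour, while Hoechst reports perfusion in the last minute, so reopening vessels can produce double labeling. Since you imaged after antibody staining, though, I'd first rule out Hoechst moving on the slide. Wetting a section can spread it to nuclei it never reached in life, even after fixation. You may also be counting the dim tail of the Hoechst gradient.

I'd work through it in this order:

1. Test for Hoechst spreading, since it may not happen in every preparation. Image a freshly cut section dry, with no buffer, mountant or coverslip, then stain it and revisit the same fields. If the blue has spread, register the dry scan to the antibody image by tissue edges and holes, and recalculate the overlap. Already stained slides will need an adjacent dry section. Also check whether the tumors with most overlap took longest to freeze.

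2. Check your thresholds. Both signals are gradients, so generous cutoffs create overlap. Exclude necrosis, folds and edges, set backgrounds from tumors lacking each label, and see whether modestly raising the Hoechst cutoff removes most of the overlap.

3. Look at the pattern around vessels. Add CD31 and plot both signals against distance from the nearest vessel. A thin band of overlap where blue fades into pimonidazole is expected. Bright Hoechst and strong pimonidazole together right beside a vessel suggest restored flow, although a vessel carrying poorly oxygenated blood can look similar.

4. If those patches persist, test perfusion directly in the next cohort. Give intravenous Hoechst at about 15 mg/kg, followed 20 minutes later by DiOC7(3) at about 1 mg/kg or fluorescent tomato lectin, and collect within five minutes. Image the sections dry first. Vessels with only one label indicate changing flow. Include mice given both together to establish baseline mismatch, and keep the animals warm and anesthesia consistent, since both affect perfusion.

For lab meeting, show all five tumors individually, with an overlay from each extreme. I'd say, "We see 15 to 50% overlap, which could reflect intermittent perfusion, and we're checking dye spread and thresholds first."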